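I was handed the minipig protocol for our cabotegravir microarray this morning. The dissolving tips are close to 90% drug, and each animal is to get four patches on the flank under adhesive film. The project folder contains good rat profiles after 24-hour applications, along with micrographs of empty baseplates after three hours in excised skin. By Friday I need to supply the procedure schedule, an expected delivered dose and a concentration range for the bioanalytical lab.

My first impulse is to copy the rat schedule and shave a bit off the dose. But these tips are mostly poorly soluble solid, and they must hydrate and detach to leave a depot. Our excised skin was wet, and rats have thin skin. On a thick, nonsweating flank, detachment might take days. I could throw the dose away with the dressing and overpredict twentyfold or worse. Wear time has to be settled in live minipigs.

1. I'll request a pilot using the final patch and film for 24, 48 and 72 hours. If that is refused, these become arms of the main study.

2. I'll inspect each removed patch microscopically and assay it, its film and a surface wipe. Standing tips with plenty of drug mean I should try longer. I'll also ask for in vivo imaging, since shallow insertion could fool me.

3. I'll schedule plasma immediately before removal, at close intervals afterward, daily through the first week and then weekly. A quick disappearance would suggest little depot. Even good wear may buy only a week or two.

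4. I'll need intravenous data to calculate F = (patch AUC / loaded dose) / (IV AUC / IV dose), with AUC being the area under the plasma curve. That measures absorption, so I'll also assay the application sites for unabsorbed drug.

5. I'll label load minus residue as an upper bound. It can look respectable when hardly anything has reached the blood.

6. I'll pick the shortest tolerated wear with tips gone, residue leveling off and exposure continuing after removal. Meanwhile, the lab should cover delivery from under 1% to about 60%.

The evidence behind this is narrow, and the water explanation is unproven. On Friday I'll offer 48 hours as a provisional figure and leave the dose open until the pilot is done.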